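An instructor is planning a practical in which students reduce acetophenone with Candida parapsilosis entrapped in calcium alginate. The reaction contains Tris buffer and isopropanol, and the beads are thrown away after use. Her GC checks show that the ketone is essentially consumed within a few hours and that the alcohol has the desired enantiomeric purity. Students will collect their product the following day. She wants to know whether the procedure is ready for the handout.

**Question 1. When can gelling with calcium cost conversion?**

It can do so with sluggish ketones, which fresh zinc-gelled beads of this yeast may reduce substantially further.

**Question 2. Does that concern apply here?**

It does not, because her ketone is consumed within hours. Such easy substrates reach about the same endpoint with either ion, leaving zinc nothing to improve.

**Question 3. What should the handout say?**

It should keep her calcium procedure. Students can form, cure and wash the beads as usual, run the reduction, and confirm completion by GC.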